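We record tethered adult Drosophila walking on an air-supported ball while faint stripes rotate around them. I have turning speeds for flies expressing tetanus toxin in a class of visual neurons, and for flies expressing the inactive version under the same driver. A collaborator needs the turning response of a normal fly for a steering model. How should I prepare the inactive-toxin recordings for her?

Label those recordings as a possible underestimate. Expressing inactive toxin can leave a behavior partway between intact and silenced. Whether it does so in your visual neurons needs testing.

Record background-matched flies carrying UAS-TNT and the driver's empty landing site, interleaved with both toxin genotypes at the same stripe contrast. Average within each fly, then compare the three groups using Tukey confidence intervals. The non-expressing mean minus the inactive-toxin mean estimates how much turning you would have missed. Send your collaborator the non-expressing mean as normal, since no standard multiplier can recover it.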